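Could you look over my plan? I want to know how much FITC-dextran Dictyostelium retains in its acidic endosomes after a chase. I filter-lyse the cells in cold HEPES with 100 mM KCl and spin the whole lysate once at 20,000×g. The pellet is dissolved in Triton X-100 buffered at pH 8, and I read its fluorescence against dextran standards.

KCl buffer is the usual choice, and its weakness is that monovalent ions above roughly 25 mM may make these vesicles clump and lose acidity, sometimes beyond rescue by ATP. Findings vary between labs, so anyone measuring vesicle pH should check it against low-salt HEPES/Tris with 210 mM sucrose.

You, however, dissolve the entire pellet at pH 8, so neither its earlier acidity nor clumping affects the signal. Keep your buffer. Make standards in the same detergent solution, subtract an unlabelled pellet's reading, and normalize to cell number.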